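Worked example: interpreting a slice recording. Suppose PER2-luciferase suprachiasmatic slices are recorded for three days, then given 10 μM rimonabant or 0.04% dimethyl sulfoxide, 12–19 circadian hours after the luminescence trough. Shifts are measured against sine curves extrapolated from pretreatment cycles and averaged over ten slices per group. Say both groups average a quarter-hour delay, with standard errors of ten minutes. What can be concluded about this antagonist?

I'll start with what the shifts are measured against. An extrapolated sine curve can be off because the rhythm damps or its period drifts, and dosing can disturb a slice. Both groups share those errors, so they should cancel if vehicle concentration and treatment times are matched. They wouldn't cancel if rimonabant changed the period or waveform, but that change would have to offset a real shift almost exactly to leave identical means. That seems unlikely, and I can check it in the traces.

Next I wonder about the seven-hour window. It covers roughly the early to middle subjective night, where a light-like stimulus can pass from causing delays to causing advances. Could those average to zero? A standard error of ten minutes with ten slices implies a standard deviation of about 32 minutes, and that is the same in both groups. Opposing shifts of an hour would push the drug group's standard deviation to an hour or more. Even two slices shifting an hour in opposite directions would be expected to widen it somewhat. Substantial cancellation therefore fits poorly, although a small or very narrowly timed effect could escape. I'd plot shift against treatment time without expecting it to change the reading.

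The drug-minus-vehicle difference is zero, with a standard error of about 14 minutes, giving a 95% confidence interval of roughly half an hour either way. The shared quarter-hour delay is compatible with handling, fitting error or noise.

I conclude that 10 μM rimonabant alone produces no detectable phase shift in these slices over this window, and that an average effect much beyond half an hour is unlikely. That makes it a suitable antagonist-only control for an agonist experiment at these times. It doesn't tell me whether it blocks cannabinoid-induced shifts or acts at other circadian phases.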